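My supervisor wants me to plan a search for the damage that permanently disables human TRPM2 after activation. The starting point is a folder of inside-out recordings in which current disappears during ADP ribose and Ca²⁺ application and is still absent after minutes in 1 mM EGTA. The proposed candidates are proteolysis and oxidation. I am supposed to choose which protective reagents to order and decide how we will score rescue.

This whole search assumes that the channels cannot come back, and an EGTA wash does not establish that. It leaves about 1 nM Ca²⁺. If Ca²⁺ promotes inactivation, the inactivated state must bind it especially tightly, and recovery should run at about k₀/(1 + [Ca²⁺]/K), with k₀ the Ca²⁺-free rate and K that state's apparent dissociation constant. Human TRPM2 seems to remain trapped at 1 nM. We could spend months hunting for damage in intact channels, so I will try picomolar Ca²⁺ before ordering protectants.

First, I will prepare 140 mM Na-gluconate, 10 mM PIPES and 10 mM CDTA, brought to pH 7.1 with NaOH. This is the decisive change. I will add no Mg²⁺, which competes for CDTA, and no ADP ribose, which strengthens the trap. Any substitute chelator needs a calculation: free Ca²⁺ is roughly its apparent dissociation constant times total contaminating Ca²⁺ over unbound chelator.

Second, I will put 1 mM EGTA in the pipette. All baths will carry 10 µM dioctanoyl-PIP₂ to maintain the lipid and 200 µM AMP to suppress TRPM4-like currents.

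Third, I will inactivate with 32 µM ADP ribose and about 110 µM free Ca²⁺, then switch rapidly into the wash. I will probe from ten seconds to several minutes using only a few 1–2 s pulses, because recovered channels are quickly lost again.

Fourth, I will fit normalized peaks against summed wash time, leaving out the pulses, and record the time constant and plateau.

Finally, I will give one patch EGTA and then CDTA for equal times, and run zebrafish TRPM2 as a positive control.

Current returning only in CDTA would argue against permanent damage in that fraction. I expect partial recovery, and the remainder would not prove damage either. The evidence is qualitative, the picomolar figure is calculated, and CDTA might extract structural metals. I will make no claim about recovery inside cells.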